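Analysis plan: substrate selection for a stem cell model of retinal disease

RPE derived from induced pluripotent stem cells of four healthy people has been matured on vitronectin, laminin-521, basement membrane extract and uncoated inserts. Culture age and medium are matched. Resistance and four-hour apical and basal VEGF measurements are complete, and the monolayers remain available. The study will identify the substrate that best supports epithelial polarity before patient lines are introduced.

**Primary outcome.** Polarity will be scored from the distribution of the basolateral membrane protein BEST1. Fixed monolayers will be cross-sectioned, stained for BEST1 and nuclei, and imaged at about 63×. We will calculate:

Index = (basolateral summed fluorescence ÷ basolateral signal area) ÷ (apical summed fluorescence ÷ apical signal area)

An index exceeding one denotes correct polarity.

**Rationale.** A four-hour basal:apical VEGF ratio may show no basal preference, or an apical one, in properly polarized cells on coated membranes. Selecting on that ratio could discard a good substrate in favor of the uncoated control.

**Decision rule.** Inserts will be averaged within donors, and substrates ordered by the mean across donors. Substrates separated by less than donor variation will be considered tied. Resistance, epithelial morphology and culture success will break ties.

**Supporting analysis.** Any repeat VEGF collection will last about 24 hours and be corrected for chamber volumes. Longer collection is not proven to remove coating effects, so VEGF alone will not change the selection. Because the evidence comes from porcine cells, we will plot both measures by substrate to check for disagreement in our lines.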